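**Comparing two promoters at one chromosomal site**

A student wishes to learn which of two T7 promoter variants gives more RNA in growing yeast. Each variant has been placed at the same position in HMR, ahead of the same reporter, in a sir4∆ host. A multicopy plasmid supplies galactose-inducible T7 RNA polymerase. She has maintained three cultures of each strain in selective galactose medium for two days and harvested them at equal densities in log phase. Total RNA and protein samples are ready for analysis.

An ordinary steady-state comparison suits this problem. Culture history becomes a serious concern when one is measuring the protection given by Sir-dependent chromatin. That barrier initially blocks T7 polymerase well but leaks over extended exposure, and its strength must be measured shortly after galactose is added to raffinose-grown cells. Here, both hosts lack Sir4. Neither promoter is silenced, so there is no such barrier to underestimate, and sustained growth in galactose usefully removes differences in induction kinetics.

The student should reverse-transcribe DNase-treated RNA with random primers, because T7 transcripts may be incompletely polyadenylated. She then measures the reporter and a stable control transcript by qPCR and calculates:

Relative output = (reporter/control for variant A) ÷ (reporter/control for variant B).

The independent cultures provide the estimate of uncertainty. An immunoblot should confirm comparable polymerase levels, while matching strains without polymerase reveal how much RNA the host itself makes from the open locus. The result describes the relative output of the two variants during growth in galactose, which is what she set out to learn.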